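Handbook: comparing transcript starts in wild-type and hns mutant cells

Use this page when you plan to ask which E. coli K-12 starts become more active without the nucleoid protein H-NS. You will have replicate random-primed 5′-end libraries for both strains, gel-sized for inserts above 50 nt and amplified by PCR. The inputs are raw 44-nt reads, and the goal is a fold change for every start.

1. Search both strains' reads for 3′ adapter. Gel sizing can leave about half the reads carrying it, and full-length alignment throws those away.
2. If it is common, trim before aligning, so that starts with mainly short inserts enter the comparison.
3. Try keeping inserts down to 14–16 nt. Tiny fragments match by accident, so use only lengths that map distinctly better than shuffled reads.
4. Count each length separately, because totals can conceal differences between loci.
5. Calculate normalized fold changes, and report those that hold among unique reads of the accepted lengths.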